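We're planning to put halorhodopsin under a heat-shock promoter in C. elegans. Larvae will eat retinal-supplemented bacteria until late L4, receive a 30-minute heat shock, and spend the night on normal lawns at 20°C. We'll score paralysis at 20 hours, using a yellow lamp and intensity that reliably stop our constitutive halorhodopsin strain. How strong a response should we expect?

**Best answer:** People will ask whether the light suits this opsin, but your constitutive strain already speaks to that.

The part that doesn't carry over from that strain is the timing. You are withdrawing a cofactor and only then ordering up its protein. Whenever the unbound cofactor is lost faster than the protein accumulates, most of the protein can end up empty.

This is probably what happens with heat-shock-induced Arch, another retinal-dependent silencer. The worm's free retinal seems to become insufficient within about 6 hours, Arch takes about 12 to act fully, and feeding only before induction gives essentially no paralysis. I suspect your response will also be weak or absent, making the new line look useless. Halorhodopsin could accumulate or load at a different rate, however, so this needs checking.

Split one induced batch between normal lawns and retinal lawns, and include worms never given retinal. If the same problem applies, your planned group should resemble the never-fed one, while the continuously fed group stops. Three hours of refeeding is enough to load existing Arch, so try that on fluorescent or otherwise confirmed carriers that fail. Until you know, follow the rule for Arch and supply retinal while the protein is present: use bacteria with 500 µM retinal, in the dark, from heat shock until testing. Loaded Arch keeps working for at least a day off retinal, but confirm that for halorhodopsin before relying on it.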